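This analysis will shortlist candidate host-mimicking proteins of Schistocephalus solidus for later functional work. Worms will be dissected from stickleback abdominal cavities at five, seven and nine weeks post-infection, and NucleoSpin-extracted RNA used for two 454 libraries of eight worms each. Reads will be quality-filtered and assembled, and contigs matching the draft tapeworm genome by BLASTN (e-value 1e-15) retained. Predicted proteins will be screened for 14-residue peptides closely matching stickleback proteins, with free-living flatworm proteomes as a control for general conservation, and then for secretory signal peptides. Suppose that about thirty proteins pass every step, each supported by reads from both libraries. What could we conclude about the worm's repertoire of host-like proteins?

My first thought is fish tissue carried over at dissection, since stickleback transcripts would look like perfect mimics and could appear in both libraries. However, these large worms lie free in the body cavity, so carryover should be slight, and your tapeworm genome filter removes most of it. Fish genes conserved enough to pass should largely fall to the flatworm control. Explaining thirty candidates this way would probably require a contaminated draft genome too. You can check quickly that each matches the worm genome nearly perfectly along its length, and better than it matches the fish.

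The larger limit is what a short match means. Repetitive sequence, or an ancestral motif that has diverged in the control flatworms, can resemble stickleback without any selection for mimicry. That could explain many of the thirty, so prioritize complex sequences that resemble fish more than other animals.

You could conclude that the worm expresses about thirty genes at these stages encoding predicted secretory proteins with short host-like segments. That is a reasonable shortlist for functional work, which must establish whether any are mimics. It is not a complete count, because rare transcripts, contigs missing their signal peptides and purely structural mimics would be missed.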